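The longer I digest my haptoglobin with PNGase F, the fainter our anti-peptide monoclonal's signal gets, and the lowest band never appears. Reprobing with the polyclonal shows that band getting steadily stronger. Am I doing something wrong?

Probably not. The polyclonal shows that the digest is working and the product is on the membrane, so your monoclonal is most likely losing its epitope. PNGase F converts each glycosylated asparagine to aspartate, which can be enough to stop an anti-peptide antibody binding.

First check whether the immunogen peptide covers one of the beta chain's four N-glycosylation sites, asking the supplier if necessary. The possibilities, likeliest first, are these:

- The new aspartate disrupts binding. To confirm this, preincubate the antibody with the asparagine or aspartate version of the peptide. Only the asparagine version should efficiently block staining of untreated haptoglobin.
- The antibody needs the glycan itself. This is unlikely unless it was raised against a glycopeptide, and it would also call for a different antibody.
- A contaminating protease is clipping off the epitope. Suspect this if you see extra fragments or the lowest beta band runs below the expected 27 to 30 kDa. Incubate a sample without enzyme for your longest time, and try protease inhibitors and fresh PNGase F.

For the next run, use the polyclonal or a monoclonal against a beta chain region away from the glycosylation sites. An alpha chain antibody won't show the shift, because that chain has no N-glycans. Avoid quantifying digested samples with your current monoclonal, since it will underestimate them.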